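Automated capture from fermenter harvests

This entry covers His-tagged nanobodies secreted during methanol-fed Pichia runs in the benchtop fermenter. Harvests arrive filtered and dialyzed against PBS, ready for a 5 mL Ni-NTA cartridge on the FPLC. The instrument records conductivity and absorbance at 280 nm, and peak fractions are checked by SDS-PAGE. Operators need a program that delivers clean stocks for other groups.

Program a wash with 1% lauryldimethylamine N-oxide (LDAO) ahead of elution, unless untreated eluate has no absorbance at 350–500 nm. Yellow culture pigment can travel with the nanobody even through 1 M NaCl, and neither a sharp peak nor a single band excludes it.

Prepare all solutions in 20 mM Tris, 150 mM NaCl, pH 8.0.

1. Load, then pump 100 mL of 20 mM imidazole to displace weak binders.
2. Pump 100 mL (20 cartridge volumes) of 1% LDAO to detach pigment while the tag holds the protein. Triton X-100 will not do this.
3. Pump 150 mL (30 volumes) of plain buffer to flush out detergent.
4. Elute with 300 mM imidazole.
5. Scan the pool against elution buffer, since the 280 nm trace cannot distinguish pigment from protein. Expect a flat baseline at 350–500 nm.

Support for this wash is limited to a few related nanobodies. For each new construct, compare binding after small runs with and without LDAO, and check the wash for protein. Measure leftover detergent if recipients' assays are sensitive to it.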